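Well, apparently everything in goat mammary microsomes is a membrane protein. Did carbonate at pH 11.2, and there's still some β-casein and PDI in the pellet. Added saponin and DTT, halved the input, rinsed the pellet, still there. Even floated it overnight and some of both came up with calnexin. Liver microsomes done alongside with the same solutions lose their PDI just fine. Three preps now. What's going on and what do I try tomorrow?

My best bet is incomplete extraction. In casein-packed vesicles, carbonate leaves luminal protein behind even with saponin and DTT, possibly aggregated or trapped inside, and this residue can float with the membranes. Your liver control clears the solutions. Some casein may really bind membranes, but you can't conclude that while PDI remains.

Tomorrow, replace carbonate with a buffer that both opens the vesicles and dissociates casein: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20, 0.1% saponin and protease inhibitors. Don't raise the Tween, which can strip bound casein. Incubate 100 µg of microsomal protein in 250 µl for 30 minutes on ice. Cold also favours β-casein release. Pellet at 110,000 g for an hour, wash for 15 minutes in 10 mM HEPES pH 7.4, resuspending fully, then pellet again and float.

PDI and β-casein should move to the supernatant while calnexin floats, probably with some αs1-casein. This is a recipe for rat tissue, so check it in goat against carbonate and untreated aliquots.

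If residue persists, try an extra 4 M urea wash, where release suggests tight protein interactions. Treat another aliquot with 1% Triton X-100. If calnexin dissolves but casein still pellets, suspect aggregates, although detergent-resistant membranes can do this too.

Blot equal proportions of every supernatant, fraction and pellet at unsaturated exposures, because a few percent of something this abundant can look alarming. If essentially all PDI is released and calnexin stays put, I would accept the prep.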